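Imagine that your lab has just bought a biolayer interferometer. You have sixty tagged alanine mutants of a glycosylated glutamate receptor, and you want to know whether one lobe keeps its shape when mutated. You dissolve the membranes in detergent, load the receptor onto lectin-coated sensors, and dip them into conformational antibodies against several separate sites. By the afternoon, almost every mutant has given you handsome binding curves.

Take the mutants with those handsome curves and stain them in fixed, permeabilized cells with the same antibodies. Why? Your sensor, just like an ELISA well, sees only what was solubilized and captured. A lobe can look robust there and lose binding at many positions in membranes. We don't know exactly why, or how often, so you have to compare.

Get both assays into their linear range, with wild type above five times background on the flow cytometer. Subtract mock from the mutant signal, divide by wild type minus mock, and multiply by a hundred. Put aside anything expressing below about forty percent by its tag. Then apply one rule to both instruments: if every antibody is below fifty percent, suspect global misfolding.

Now ask which mutants pass twice, which fail twice, and which switch. Do the switchers repeat? Do they cluster? Check whether they reach the surface, because the cytometer can mislead you too. With sensor curves alone, you may claim that the captured receptor binds antibodies, but its tolerance remains an open question.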